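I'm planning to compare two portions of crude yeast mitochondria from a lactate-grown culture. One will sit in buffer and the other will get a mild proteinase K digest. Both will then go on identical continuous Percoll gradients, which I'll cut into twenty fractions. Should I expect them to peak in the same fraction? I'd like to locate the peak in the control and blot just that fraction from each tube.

**Best answer:** Matching by fraction number assumes that a surface treatment leaves buoyancy alone. Yet isolated particles often have lighter debris bound to them, and their position reflects the mixture. Remove the bonds and the same particles can come to rest further down.

Yeast mitochondria have protein contacts with other membranes, so I'd suspect a denser peak in your digested tube. Sampling at the control's position would then weaken every mitochondrial signal, and you might read relocation as degradation.

The precedent is Acanthamoeba, whose mitochondria remain intact after brief proteinase K treatment but move from the 25%/35% Percoll boundary to 35%/50%. Release of light membranes is the likely, though unproven, reason. Those layers span only about 1.07 to 1.10 g/mL, so the density change needn't be large, and yeast may show none.

On the first run, assay a matrix marker and contaminant markers across all twenty fractions of both tubes, with a 50% Percoll cushion beneath each gradient. Confirm that an intermembrane-space protein survives the digest, and then compare each sample at its own peak.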